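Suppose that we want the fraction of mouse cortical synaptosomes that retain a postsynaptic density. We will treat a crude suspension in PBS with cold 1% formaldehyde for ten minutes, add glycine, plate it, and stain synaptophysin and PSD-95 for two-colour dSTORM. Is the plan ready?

Native attachment is being judged solely after chemical treatment, which can rearrange soft material while preserving it. Muscle processed into resin, for example, still shows a filament lattice by X-ray scattering, but a shrunken one. Here the movable objects are whole particles, and unrelated ones, once joined, would be counted as synapses.

Formaldehyde does clump suspended synaptosomes even under these mild conditions, probably because quenching is incomplete. Substitute the crosslinker EGS at 2–2.5 mM for ten minutes, followed by 50 mM glycine for thirty minutes at 4°C. The negatively charged particles will bind polylysine glass in an hour without centrifugation. Unfixed synaptosomes also aggregate, so limit pelleting and delays. Before counting pairs, stain for the largely exclusive markers VGLUT1 and VGAT, and treat double positives as suspected aggregates.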